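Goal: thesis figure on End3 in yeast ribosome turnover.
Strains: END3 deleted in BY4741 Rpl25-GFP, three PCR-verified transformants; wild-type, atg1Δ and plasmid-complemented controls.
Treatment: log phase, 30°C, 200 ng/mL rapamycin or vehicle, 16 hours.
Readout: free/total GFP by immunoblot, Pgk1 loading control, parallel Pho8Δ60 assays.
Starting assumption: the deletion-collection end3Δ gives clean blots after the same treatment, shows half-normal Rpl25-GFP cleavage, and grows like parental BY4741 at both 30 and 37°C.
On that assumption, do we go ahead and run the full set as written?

At 200 ng/mL, rapamycin is about 220 nM, well above what is needed to inhibit TORC1, and 16 hours allows ample free GFP to accumulate. A twofold drop in cleavage should be measurable by immunoblot. The free/total ratio largely handles differences in reporter abundance, while atg1Δ and Pho8Δ60 address autophagy dependence and bulk flux. Dose and readout give little reason for delay.

The growth result is harder to accept. End3 is needed for normal endocytosis and cortical actin organisation, and null mutants are characteristically temperature-sensitive. The defect at 37°C should be large and obvious, so parental growth suggests that the collection isolate is misidentified, mixed or suppressed. Suppression is plausible on simple arithmetic: a variant arising at one in a million, with a 20% growth advantage, can take over in about a hundred generations. Collection stocks can accumulate that much propagation.

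Your three verified transformants and complemented control protect the final attribution to END3. However, the evidence that the mutant tolerates this treatment and gives clean blots comes entirely from the doubtful isolate. A true null may be sicker, and 16 hours is long enough for cell death to matter. If half the cells died early, cleavage and Pho8Δ60 activity could both fall by about half, and complementation would rescue both, mimicking a turnover defect. That is only a risk, but the existing result cannot exclude it, and a few days of checking is small beside repeating the full set.

Hold the full run for one small pilot. Spot the new transformants, wild type and complemented strain at 30 and 37°C, and measure their viability by dye exclusion after the planned rapamycin treatment. If the transformants show rescuable temperature sensitivity and survive like wild type, run the set as written, without assuming a twofold effect. If they survive poorly, shorten the treatment to a time when viability matches. If they also grow normally at 37°C, confirm that the END3 coding sequence is absent before using them.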